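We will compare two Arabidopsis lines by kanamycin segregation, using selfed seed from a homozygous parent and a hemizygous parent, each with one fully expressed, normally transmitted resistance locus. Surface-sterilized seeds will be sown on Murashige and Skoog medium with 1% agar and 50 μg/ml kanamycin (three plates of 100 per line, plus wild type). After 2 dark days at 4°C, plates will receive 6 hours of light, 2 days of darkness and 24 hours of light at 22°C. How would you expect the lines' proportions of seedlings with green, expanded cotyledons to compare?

The homozygous parent should give close to 100% seedlings with green, expanded cotyledons, and the hemizygous parent about 75%. Wild type should give essentially none.

Every offspring of the homozygote inherits resistance. Selfing the hemizygote gives one quarter homozygous resistant, one half hemizygous and one quarter without the transgene. Since one fully expressed copy is enough, resistant and sensitive seedlings will segregate 3:1. If all 300 seeds germinate, that means roughly 225 green and 75 pale seedlings. Sampling variation will usually put the pooled proportion between about 70% and 80%, well separated from the homozygous line.

With only a little over three days at growth temperature, could sensitive seedlings turn green before kanamycin acts? They would have to build their photosynthetic machinery before the drug reached their plastids, and this schedule prevents that. The seeds are on kanamycin from sowing, and the first six hours of light serve to trigger germination. During the next two dark days, the seedlings take up the antibiotic while remaining etiolated, because Arabidopsis needs light to complete chlorophyll synthesis. By the final light period, plastid protein synthesis is already inhibited in sensitive seedlings, so their cotyledons stay pale yellow and poorly expanded. Resistant seedlings begin greening within hours of illumination, and 24 hours is enough for a clear difference. The short selection should therefore leave the expected proportions intact, and the wild-type plates will show the sensitive appearance under the same conditions.

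The design is suitable as written. Score cotyledon colour and expansion as a proportion of germinated seedlings, expecting long hypocotyls in both classes after their time in darkness. Three plates per line are ample to resolve the expected difference of about 25 percentage points.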